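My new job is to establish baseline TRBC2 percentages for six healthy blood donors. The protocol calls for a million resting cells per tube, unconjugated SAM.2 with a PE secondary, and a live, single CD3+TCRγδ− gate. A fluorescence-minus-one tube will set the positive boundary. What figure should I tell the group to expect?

Sticky dead cells would be the obvious worry, but the live gate removes them. I'm less comfortable that the boundary is defined entirely by what negatives look like. Such a boundary limits false positives, yet says nothing about how many true positives are too faint to clear it. Any TRBC2+ cell that SAM.2 labels poorly will be scored negative, and our baseline will come out low.

Biologically, I expect a little over 60%, given a healthy TRBC2:TRBC1 ratio near 1.6. The readout depends on the clone, though. Indirect SAM.2 staining can land close to that or twenty-odd points beneath it, depending on the donor. Experience varies between labs, so I can neither assume a shortfall nor borrow a correction factor.

I'll test it by adding conjugated JOVI.1 against TRBC1, after making sure that the secondary ignores it and the other antibodies don't dim it. A sound stain should leave only a few percent of cells outside two distinct clusters. If TRBC1 resolves well but many cells have neither signal, I'll keep them in the denominator and try JX1.1. Until a dual stain passes, these healthy cells allow a fallback: provided that TRBC1 gives two clean peaks, I'll report the TRBC1-negative share of αβ cells as inferred TRBC2.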